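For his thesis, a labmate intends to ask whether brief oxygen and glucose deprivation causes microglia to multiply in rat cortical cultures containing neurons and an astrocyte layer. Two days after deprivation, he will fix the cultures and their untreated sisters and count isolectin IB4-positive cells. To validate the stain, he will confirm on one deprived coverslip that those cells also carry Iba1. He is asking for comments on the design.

His validation tests whether the cells he sees are microglia, but it cannot tell him how many he fails to see. In this type of culture, ramified microglia stain too weakly with IB4 to be counted reliably, and only round ones are bright. Every lectin-positive cell could carry Iba1 while the total was still too low. If deprivation rounds the cells, he would see an increase even with no multiplication.

The check should run in the other direction and cover both conditions. He should co-stain untreated and deprived coverslips, mark cells with only the lectin channel visible, and then switch on Iba1 to count those left unmarked. A deprived coverslip alone could be falsely reassuring, because a mostly round population leaves few cells to miss.

Only agreement between the stains in both conditions would justify IB4 totals. As he already has the antibody, he should use it throughout, counting Iba1-positive cells of any shape in random fields at fixed settings. That total should carry the thesis comparison, with IB4 reporting the round subset.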